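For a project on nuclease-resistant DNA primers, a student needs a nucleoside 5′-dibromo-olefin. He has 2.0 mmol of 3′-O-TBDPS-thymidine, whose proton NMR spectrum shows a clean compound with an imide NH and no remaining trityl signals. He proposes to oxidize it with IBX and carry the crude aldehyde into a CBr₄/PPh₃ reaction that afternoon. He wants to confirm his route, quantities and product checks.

**1. Does the route need an extra step before oxidation?**

No, it does not. A free imide NH is a concern with 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, where these reactions can give mostly a polar dead-end product. The suggested, unconfirmed cause is a sugar pucker that brings the aldehyde within reach of the uracil. Those substrates are benzoylated at N3 before the 5′-hydroxyl is freed. This student has thymidine, which lacks the 2′-substituent and goes through both reactions with its base unprotected. Tritylating, benzoylating and detritylating would only cost him time and material, so he should proceed as proposed.

**2. How should he carry out the reactions?**

He should stir the alcohol with IBX (5.0 mmol, 2.5 equivalents) in acetonitrile for two hours in an 85 °C bath, working behind a shield. He then chills the mixture, filters off the solids, concentrates the filtrate and coevaporates with dry acetonitrile. The aldehyde is used without purification.

Meanwhile, he mixes CBr₄ (4.0 mmol, 2 equivalents) with PPh₃ (8.0 mmol, 4 equivalents) in dichloromethane for 30 minutes at 0 °C. He adds a solution of the aldehyde dropwise and stirs for two hours at room temperature. After an aqueous workup, he precipitates the phosphine oxide in cold ether, filters, and purifies the filtrate on silica with hexane and ethyl acetate.

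**3. How will he know that he has the right product?**

The proton spectrum should contain a new vinyl doublet and no aldehyde signal. The TBDPS signals, thymine methyl and imide NH should all remain. The mass spectrum should show three peaks, two mass units apart, in the roughly 1:2:1 ratio expected for two bromines. Once he has checked for residual phosphine oxide, he divides the millimoles isolated by 2.0 to obtain his two-step yield.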